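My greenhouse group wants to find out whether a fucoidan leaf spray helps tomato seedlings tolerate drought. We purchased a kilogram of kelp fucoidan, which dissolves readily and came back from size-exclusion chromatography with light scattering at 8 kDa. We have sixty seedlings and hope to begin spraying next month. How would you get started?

Start by finding out whether the bag contains fucoidan. Even a powder that is essentially mannitol can return a size like yours, so you could credit a drought response to the wrong substance.

Have this lot tested as delivered. Sugar chromatography after acid hydrolysis should show plenty of fucose per gram, infrared should show sulfate at 1210–1260 cm⁻¹, and combustion analysis should confirm substantial sulfur. General carbohydrate bands are not enough. Begin spraying once all three agree, and replace the powder if either fucose or sulfate is absent.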